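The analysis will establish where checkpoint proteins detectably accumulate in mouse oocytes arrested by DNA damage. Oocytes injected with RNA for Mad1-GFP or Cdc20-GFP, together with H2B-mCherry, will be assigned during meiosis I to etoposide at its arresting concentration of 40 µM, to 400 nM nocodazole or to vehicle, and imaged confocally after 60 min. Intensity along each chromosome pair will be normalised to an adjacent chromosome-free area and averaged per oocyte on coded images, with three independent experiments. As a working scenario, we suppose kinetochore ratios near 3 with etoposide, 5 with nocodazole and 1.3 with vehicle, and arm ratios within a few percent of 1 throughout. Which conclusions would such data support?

I first wonder whether kinetochores could use up the tagged protein, leaving none for the arms. An oocyte holds roughly 200 pl, so an assumed 100 nM of fusion protein gives about ten million molecules. Forty sister kinetochore pairs binding roughly a thousand each would take under 1%, so nothing runs out. The ratio of 5 with nocodazole also shows that the etoposide signal is below saturation.

Next I ask whether the free pool could hide arm binding. That concentration is about 60 molecules per cubic micrometre. Across a few hundred cubic micrometres of chromatin, a few percent corresponds to roughly a thousand molecules. A handful at each of a few hundred breaks could go unnoticed, particularly after averaging, but kinetochore-like accumulation along the arms could not. That limits any claim of absence, but the question concerns detectable accumulation.

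Is 60 minutes long enough? Etoposide enters and causes breaks within minutes, and these proteins exchange at kinetochores over seconds to minutes. The rise from 1.3 to 3 shows that recruitment has had time to occur, although I could miss an earlier transient or a later event.

I would conclude that, after an hour at an arresting dose, Mad1-GFP and Cdc20-GFP accumulate at kinetochores with no detectable enrichment on the arms. The excess over background is about half that with nocodazole, 2 against 4, compared with 0.3 for vehicle. This supports kinetochore-based checkpoint signalling after damage, without proving that kinetochores are required for arrest, revealing what recruits the proteins, or excluding sparse binding at breaks.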